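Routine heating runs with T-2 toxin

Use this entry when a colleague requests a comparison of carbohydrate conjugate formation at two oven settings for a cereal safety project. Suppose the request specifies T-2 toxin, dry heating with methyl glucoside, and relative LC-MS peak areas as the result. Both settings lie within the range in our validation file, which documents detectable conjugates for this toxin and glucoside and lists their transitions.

1. Accept methyl glucoside as the model. It is unreliable as a starch substitute for citrinin, which disappears more readily when dry-heated with it while yielding at most traces of identifiable conjugates. This request concerns a different toxin under validated conditions, so follow the normal procedure.
2. Dispense the toxin and glucoside in the amounts on file, with replicates for each setting and the customary blanks. Equal starting amounts make the peak areas comparable.
3. Dry the vials and heat them as requested. Keep the vial type and closure the same throughout, so that the oven setting is the only variable.
4. Cool the residues and dissolve each in the prescribed volume, because unequal dilution would look like a difference in formation.
5. Acquire the listed transitions, alternating samples from the two settings to spread any instrument drift evenly.
6. Compare each conjugate with itself across settings, since different compounds ionize differently. Send your colleague the mean areas, their spread and the ratio between the two settings.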